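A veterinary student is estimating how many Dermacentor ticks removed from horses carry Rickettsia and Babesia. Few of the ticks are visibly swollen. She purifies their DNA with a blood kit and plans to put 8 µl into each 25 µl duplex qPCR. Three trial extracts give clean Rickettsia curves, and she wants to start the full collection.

Host-collected ticks, even flat ones, can yield purified extracts that silence qPCR.

**Do three clean curves justify 8 µl?** No. Inhibition completely blocks some extracts, spares others, and differs between targets.

**What should she load?** She should use about 2 µl per 25 µl, in duplicate.

**How can she trust that volume?** Evidence is mixed and may not transfer from Ixodes, so she should spike both targets into reactions from 40–50 negative extracts across feeding stages. She counts failures per target and lowers the volume until there are none.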